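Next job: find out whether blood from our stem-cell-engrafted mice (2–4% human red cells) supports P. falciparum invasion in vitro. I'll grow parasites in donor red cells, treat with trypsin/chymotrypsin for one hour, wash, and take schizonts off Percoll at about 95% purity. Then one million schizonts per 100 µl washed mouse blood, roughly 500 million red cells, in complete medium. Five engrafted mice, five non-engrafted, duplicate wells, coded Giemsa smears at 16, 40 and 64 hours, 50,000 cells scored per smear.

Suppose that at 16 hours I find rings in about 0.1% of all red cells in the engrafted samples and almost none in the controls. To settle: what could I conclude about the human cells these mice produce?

The first thing I'd ask is whether those rings could be in donor cells carried through the Percoll. At 95% purity, you add about 50,000 contaminating cells per well, or 0.01% of the total, whereas 0.1% rings means about 500,000 infected cells. Even if every contaminant were invaded, that would fall tenfold short. The proteases also make those cells poor targets, and your controls receive the same inoculum.

The proteases could also strip receptors from the cells you want to test, but they are washed away before the Percoll step and never meet the mouse blood at working strength. Any residual enzyme, or damage to schizonts from Percoll and washing, would lower invasion in both groups, so it would not create your difference.

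Giemsa does not reliably identify a red cell's species, so the rings might be in mouse cells. However, the controls offer essentially the same excess of mouse cells and yield almost none. Engraftment would have to make mouse cells far more susceptible, which is much less likely than invasion of the human cells. Staining for human glycophorin A alongside a DNA dye would confirm this directly.

You could reasonably conclude that these mice produce human red cells that P. falciparum can invade and form rings in. About 50 rings per smear corresponds to roughly 2.5–5% of the human cells, or one ring per two input schizonts. That does not establish efficiency equal to ordinary donor cells, or complete development. Mature stages at 40 hours and fresh rings at 64 would support maturation and reinvasion.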